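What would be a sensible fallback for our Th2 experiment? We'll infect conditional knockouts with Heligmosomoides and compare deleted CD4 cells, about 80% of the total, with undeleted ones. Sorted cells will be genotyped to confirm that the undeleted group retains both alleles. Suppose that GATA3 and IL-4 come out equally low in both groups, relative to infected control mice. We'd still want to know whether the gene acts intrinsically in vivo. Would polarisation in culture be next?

Best answer: Many people would suspect hidden deletion in your undeleted cells, but the genotyping covers that. I'd focus on the feedback between cells. When each cell's commitment depends on output from others that have already committed, knocking out most of them can keep the entire group from getting started.

In your scenario, the intact fifth would probably be failing for lack of IL-4, whatever was wrong inside the mutants. Reading their similarity as "no intrinsic effect" could lose you a real finding. Standard polarisation might reinforce the error, since added IL-4 may bypass a requirement that exists in the animal.

Shared failure leaves the intrinsic question open, and the next experiment is a mixed marrow chimera. The expected competent fraction is 1 − md, where m is the mutant marrow share and d is deletion efficiency, so an equal mix gives you 60%. Put CD45.2 mutant and CD45.1/CD45.2 control marrow into irradiated CD45.1 mice, and infect after a minimum of eight weeks. Check that control donor cells respond robustly, reducing m if they don't. Then test, mouse by mouse, whether mutant cells still yield fewer GATA3+ IL-4+ cells than their wild-type neighbours.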